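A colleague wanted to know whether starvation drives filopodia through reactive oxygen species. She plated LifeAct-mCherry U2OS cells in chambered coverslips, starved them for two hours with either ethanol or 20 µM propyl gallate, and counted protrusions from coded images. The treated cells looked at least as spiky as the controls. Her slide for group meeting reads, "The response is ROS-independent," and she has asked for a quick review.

The coding and vehicle control are sound, but the conclusion should come off the slide. Propyl gallate can enhance this response. It probably acts like superoxide dismutase, converting superoxide outside starved cells into H₂O₂, the species that enters and signals. Spiky cells are therefore compatible with ROS dependence.

She should repeat the starvation with and without 60 µg/mL catalase, alongside fed and glucose add-back wells. For each independent repeat, the mean counts give the fraction inhibited: (starved − starved with catalase) / (starved − fed). She should also expose fed cells to 0.2 mM H₂O₂ for two hours. If removing peroxide suppresses the response and adding it reproduces the response, extracellular H₂O₂ is the likely mediator.

Her original reagent is still useful. She can apply it to fed wells, starved wells, and starved wells containing catalase, scoring length apart from number. Any enhancement that disappears with catalase adds support, although it would not prove the dismutase explanation, which remains an inference. Even if catalase fails, she cannot exclude ROS inside the cell.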